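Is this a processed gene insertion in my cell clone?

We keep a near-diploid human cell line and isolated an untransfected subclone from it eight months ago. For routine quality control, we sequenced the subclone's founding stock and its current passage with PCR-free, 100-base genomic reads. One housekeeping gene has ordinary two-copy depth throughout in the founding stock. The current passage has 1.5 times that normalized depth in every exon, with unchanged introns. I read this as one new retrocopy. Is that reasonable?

Short-read depth records only sequence similar enough to the reference to align. For that reason, an old, complete duplicate can look intronless when its exons have stayed conserved and its introns have diverged. With copies of unknown age, you would need to separate those possibilities, ideally using long reads with both genomic and splice-aware alignment.

Your copy appeared during eight months of culture. That is far too little time for its introns to diverge beyond alignment. A complete duplicate so young would have nearly identical introns and would raise their depth along with the exons. Your reading is therefore reasonable, and there is no need to search for hidden introns.

Go ahead with the usual calculation. Extra copies number about 2R − 2, so an exon ratio of 1.5 gives about one per cell.

Document it as you would any new insertion. Collect exon-exon junction reads from the current passage, check their absence from the founding stock, and use split reads or discordant mates at the transcript ends to locate the insertion site.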